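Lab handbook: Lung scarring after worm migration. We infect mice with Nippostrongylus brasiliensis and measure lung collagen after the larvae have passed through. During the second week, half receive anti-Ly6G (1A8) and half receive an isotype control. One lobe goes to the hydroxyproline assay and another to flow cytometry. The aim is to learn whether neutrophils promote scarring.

1. Count eosinophils as well as neutrophils per lobe. In type 2-inflamed lungs, many eosinophils can express Ly6G and disappear with 1A8, so confirming neutrophil loss is insufficient.
2. Gate both without Ly6G, because injected antibody masks it and a Ly6G-negative gate misses vulnerable eosinophils.
3. If eosinophils fall, run anti-CCR3 against its own isotype, verifying that it spares neutrophils and removes at least as many eosinophils. Unchanged collagen then supports attributing a 1A8 effect to neutrophils. If both antibodies reduce collagen, eosinophil loss could explain both results.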